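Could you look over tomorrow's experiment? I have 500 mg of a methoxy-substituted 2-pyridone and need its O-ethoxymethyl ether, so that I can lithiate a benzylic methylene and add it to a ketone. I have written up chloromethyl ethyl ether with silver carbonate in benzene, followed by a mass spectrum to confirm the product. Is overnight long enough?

Change the conditions first, because with this chloride silver can give exclusively N-alkylation, and non-polar solvents favour it too. That isomer may colour with LDA yet give no adduct. Omit silver and stir a portion in dry DMF (0.3 M) with diisopropylethylamine (2 equivalents) and the chloride (3 equivalents, a volatile carcinogen) for 3 hours at room temperature. Expect mostly O-ether, and separate it on silica. The evidence is narrow and the masses are identical, so check the ring-bound protecting-group carbon: about 91 ppm means oxygen, while 71–78 ppm indicates nitrogen.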